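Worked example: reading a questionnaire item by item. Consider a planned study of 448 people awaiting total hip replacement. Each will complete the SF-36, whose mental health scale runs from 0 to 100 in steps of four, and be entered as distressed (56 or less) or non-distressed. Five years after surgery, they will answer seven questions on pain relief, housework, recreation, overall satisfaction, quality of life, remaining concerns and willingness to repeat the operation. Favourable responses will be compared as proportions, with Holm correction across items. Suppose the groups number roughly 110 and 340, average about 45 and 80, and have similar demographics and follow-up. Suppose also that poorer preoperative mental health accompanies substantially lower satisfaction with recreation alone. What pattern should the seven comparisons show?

Each comparison asks whether the proportion answering favourably differs between the groups, so we first need to know that the grouping captures a real contrast in mental health. Might a cut-off other than 56 tell a different story? Moving it one step, to 52 or 60, would reassign only the patients at a single score, perhaps twenty or so. The group means are about 35 points apart, and most patients would stay where they are. The estimated gap would shift a little, but a substantial association would keep its direction and remain attached to the same item.

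With roughly 110 and 340 patients, the standard error of a difference in proportions is about five percentage points. A gap of, say, 20 points would comfortably pass Holm's strictest threshold of 0.05/7, or about 0.007.

The distressed group should therefore show a significantly lower proportion satisfied with recreation. Pain relief, housework, overall satisfaction, quality of life, remaining concerns and willingness to repeat the operation should show only small, non-significant differences.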